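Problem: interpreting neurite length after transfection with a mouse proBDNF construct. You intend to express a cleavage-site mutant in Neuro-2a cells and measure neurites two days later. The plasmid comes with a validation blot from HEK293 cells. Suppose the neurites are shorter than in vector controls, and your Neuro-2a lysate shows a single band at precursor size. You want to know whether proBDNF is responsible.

Why this is not enough: A cleavage-site mutant can behave differently between hosts. Human GDF15 R193A favors secreted precursor in three colorectal lines, yet leaves a mature-sized band in Caco-2. Whether your BDNF mutant varies this way is uncertain, so check it in Neuro-2a. Do not rely on lysate, which in those colorectal lines holds almost only precursor even with wild-type GDF15.

What to do: Express C-terminally tagged wild-type and mutant proBDNF in parallel Neuro-2a cultures. Collect the conditioned media, run them together on one reducing blot and probe for the tag, so that the cells' own BDNF is not counted. A mature-sized band in both lanes means the block is incomplete in this host.

If the band appears: First try searching the entire precursor, mature domain included, for two arginines with two residues between them. This cheap search suggests backup convertase sites without showing that Neuro-2a cuts them.

What to report: Use the mutant as a precursor-only reagent if its mature product is negligible. Otherwise, describe it as processing-impaired at most and attribute the shorter neurites to the construct.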